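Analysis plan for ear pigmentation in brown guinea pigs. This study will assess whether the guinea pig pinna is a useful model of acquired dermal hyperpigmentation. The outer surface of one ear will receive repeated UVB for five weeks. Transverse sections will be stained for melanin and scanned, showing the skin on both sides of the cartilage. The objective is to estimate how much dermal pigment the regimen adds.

The reference will be separate, sham-irradiated animals matched for age, sex and coat color. The inner face will be treated as an outcome. In C57BL/6J mice, one-sided UVB can deplete the shaded dermis while the two-face total stays near normal, so comparisons within an ear exaggerate the gain. That evidence is from one laboratory and may not extend to guinea pigs, which this design will check.

Both groups will share staining runs and thresholds. Melanin-positive area per millimeter of ear length will be averaged within each animal, with dermis and epidermis kept separate.

With O and I denoting treated outer and inner dermal means, and O0 and I0 the sham means, three estimates will be reported with 95% confidence intervals. O/O0 will measure the local response, I/I0 the shaded response, and (O + I)/(O0 + I0) the overall response.

Net dermal hyperpigmentation will be claimed only if the overall estimate shows a rise. Opposing changes with a stable total will be described as altered distribution, without implying migration. If sham tissue proves unusable, only asymmetry will be reported.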